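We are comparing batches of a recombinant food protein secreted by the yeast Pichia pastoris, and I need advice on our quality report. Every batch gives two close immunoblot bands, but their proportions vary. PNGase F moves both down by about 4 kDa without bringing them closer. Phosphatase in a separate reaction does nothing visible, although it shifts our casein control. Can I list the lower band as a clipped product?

Please hold that label until you have tried phosphatase after PNGase F. With an N-glycosylated protein, the two together can merge bands that neither merges alone. Casein shows that your enzyme is active, but cannot tell you whether your product's glycans hide a shift or its phosphate is shielded. The evidence for this is slim and may not extend to yeast products, so check one batch first.

1. Exchange it into phosphate-free buffer with EDTA-free protease inhibitors and no phosphatase inhibitors.
2. Denature with SDS, then add excess nonionic detergent.
3. Set up four otherwise identical tubes containing no enzyme, PNGase F, phosphatase, or both. Complete deglycosylation before adding phosphatase and its cofactors.
4. Resolve them together, concentrating on the spacing with PNGase F alone versus both enzymes.

One band carrying roughly the combined intensity suggests that your forms differ in phosphorylation. Confirm that inactivated phosphatase fails to merge them. If two remain after complete digestion, use mass spectrometry to distinguish clipping from O-glycosylation or resistant phosphate. Meanwhile, list the band as unassigned.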